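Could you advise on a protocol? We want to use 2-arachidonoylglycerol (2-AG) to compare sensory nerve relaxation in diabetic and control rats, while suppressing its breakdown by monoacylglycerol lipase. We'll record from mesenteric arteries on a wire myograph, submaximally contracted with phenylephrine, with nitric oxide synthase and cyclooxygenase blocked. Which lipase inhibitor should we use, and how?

The usual objection would be that diabetes impairs nitric oxide production, but you are blocking that in both groups.

What catches my eye is that you're adding a drug to silence one process and trusting it to leave the rest of the signal alone. When such a drug reaches the readout by another path, its effect is booked to the process under study. People who measure cellular recycling by blocking the clearance of fluorescent spots meet this: after long exposures, counts can change even in cells unable to recycle that way.

For you, any relaxation from the inhibitor would be booked to the nerves. Damaged nerves could look healthier than they are, and a real diabetic deficit could be obscured.

JZL184 and MAFP will both serve, but their own relaxing action limits how much you can use. It's reported above 300 nM and 30 nM respectively, and apparently doesn't need those nerves. Its cause is unknown and the evidence slight, but avoid the 1–10 µM of cell protocols. Give 300 nM JZL184 or 30 nM MAFP for 40 minutes before 2-AG. That enhances the response, although it doesn't guarantee complete inhibition. Diabetic vessels may have a different limit, so begin by running inhibitor alone against vehicle in contracted segments from both groups, for as long as your curves will last. Choose a lower concentration if it relaxes either.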